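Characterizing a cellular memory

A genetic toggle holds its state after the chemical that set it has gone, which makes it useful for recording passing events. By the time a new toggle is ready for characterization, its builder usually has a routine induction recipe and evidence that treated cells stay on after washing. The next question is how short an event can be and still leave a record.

The answer depends on inducer concentration, so dose and duration must be varied together. A time course using the routine recipe can overstate the minimum severalfold, because that recipe only had to work with prolonged exposure. At five times the dose, a requirement of hours may fall to around 30 minutes. Such gains are not established for every circuit, and none is expected once speed has leveled off with dose.

Test 1, 2.5, 5 and 10 times the routine concentration for 15, 30 and 60 minutes, and for one duration known to succeed. Monitor growth. After two washes and several inducer-free doublings, count cells brighter than the uninduced population. A similarly treated construct lacking the feedback repressor must finish off.

Read off the shortest exposure that switches enough cells at each concentration. Expand the range until extra inducer is useless or harmful, then sample more finely near the boundary. Confirm persistence under working conditions, and state duration, dose, fraction switched and time since washout together. Assess any proposed application at the concentration it will really supply.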